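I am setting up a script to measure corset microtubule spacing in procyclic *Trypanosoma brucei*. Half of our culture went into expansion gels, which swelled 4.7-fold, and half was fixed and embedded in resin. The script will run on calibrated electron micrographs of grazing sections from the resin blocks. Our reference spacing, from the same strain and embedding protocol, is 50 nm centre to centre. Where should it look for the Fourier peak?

The usual approach centres the window on the reference spacing times any enlargement of the specimen, which can fail in gels because structures expand unequally. In a 4.7-fold gel, this corset repeats at about 300 nm instead of 235 nm, so a broad search must come first.

Your images, however, show unexpanded cells prepared just like your reference. Go ahead and centre the window on 50 nm, or 20 cycles/µm, with room for ordinary variation. Find the peak perpendicular to the microtubules and report 1/frequency. The gel factor plays no part.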